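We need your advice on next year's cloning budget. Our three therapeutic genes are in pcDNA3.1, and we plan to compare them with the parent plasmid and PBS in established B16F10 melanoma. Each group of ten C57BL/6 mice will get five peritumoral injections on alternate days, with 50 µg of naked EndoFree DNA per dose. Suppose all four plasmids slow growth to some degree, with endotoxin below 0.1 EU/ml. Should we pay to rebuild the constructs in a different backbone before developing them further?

That result would not justify rebuilding. Under these conditions, kit-only empty pcDNA3.1 slows tumors despite a negative endotoxin assay, while the same backbone further extracted with Triton X-114 has minimal activity. It is tempting to blame CpG motifs and order a new vector, but the cause remains open. The kit may carry over an immunostimulant that the assay misses, or the DNA may have mild, variable activity of its own. Repurify first.

1. Make enough DNA. Each group needs 2.5 mg, so start with about 4 mg per plasmid to allow for losses. Reserve another 2.5 mg of the same empty-vector batch unextracted. Use endotoxin-free solutions and handle all four plasmids alike.
2. Mix Triton X-114 with ten volumes of TE, pH 8.0. Leave it for six hours at 4°C and overnight at 37°C, then retain the lower detergent layer. Do this three times.
3. Dilute each 4 mg portion to 5 ml in TE, giving 0.8 mg/ml. Add 0.56 ml of 3 M sodium acetate, pH 5.2, to reach 0.3 M.
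4. Add 0.03 volumes of the detergent, about 167 µl. Vortex and leave on ice for 15 minutes.
5. Incubate at 37°C for ten minutes, then centrifuge for two minutes at 400 × g at room temperature.
6. Move the upper phase, which holds the DNA, into a clean tube. Repeat from step 4 until you have done three extractions.
7. Precipitate with 0.7 volumes of isopropanol and wash the pellet in 70% ethanol. Dissolve it in TE, measure the concentration and dilute in PBS.
8. Give equal doses of the four extracted plasmids and the reserved vector, alongside PBS. The reserved vector checks how much difference extraction makes to your batch. Compare growth curves, since survival alone can conceal the background.

Hold the recloning money for now, and develop the genes that outperform extracted empty vector.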